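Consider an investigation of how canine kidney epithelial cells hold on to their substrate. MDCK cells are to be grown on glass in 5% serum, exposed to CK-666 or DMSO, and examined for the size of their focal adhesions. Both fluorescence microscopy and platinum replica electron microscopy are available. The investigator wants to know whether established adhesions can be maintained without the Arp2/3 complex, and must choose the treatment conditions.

Lower the serum for this experiment, and inspect the actin at the adhesions before interpreting their size. Hold attached cells for about 18 hours in DMEM containing 0.1% fetal bovine serum. Follow with 4 hours of 200 µM CK-666 in L-15 at the same serum level. Take the DMSO control through both steps, so that effects of starvation are not credited to the inhibitor.

Simply dosing the growth medium is a poor test of dispensability. At 2–10% serum, branched networks can remain plentiful in drug-treated mammalian cells, and an adhesion of normal size may still be drawing on them.

The low-serum procedure produces strong, incomplete inhibition at clathrin lattices in HeLa, U2OS and PtK2 cells. Its effectiveness at MDCK adhesions has to be checked within the experiment. Confirm that the cells stay attached, prepare replicas of both groups, and count the proportion of adhesions in contact with branched actin. Exclude unbranched filaments, which the drug leaves behind.

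Where branches remain common, report unchanged adhesions as inconclusive. Where they have largely disappeared, proceed to interpret adhesion size against the starved control.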